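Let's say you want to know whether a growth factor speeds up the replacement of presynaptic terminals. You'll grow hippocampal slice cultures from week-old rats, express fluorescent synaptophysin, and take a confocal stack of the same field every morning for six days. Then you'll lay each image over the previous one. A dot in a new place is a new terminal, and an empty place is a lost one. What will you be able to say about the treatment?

What catches a specialist's eye is the full day between pictures, with only location to identify each dot. In some developing axons in living mice, synaptophysin puncta can move, split or merge in minutes, and being large doesn't guarantee staying still. If a dot relocates in your slice, you may write down a death and a birth when neither occurred. That is a reason to test your cultures.

So film treated and control slices at the earliest and latest culture ages. Take a stack every 30 seconds, in 1 µm steps, for 30 minutes. Pretend that the first and last stacks are consecutive mornings, and score them. Now play the movie. Do neighbors slide together or blink? Fix your registration or detection. Do your births and deaths turn out to be moves, splits or merges? That's false turnover. If there's next to none, try again across several hours.

What else can the morning stacks give you? They give you density, which is count divided by volume. Hold the volume and settings constant, begin with dots 0.5–5 µm across, and throw out sessions where mean dot brightness changes. Average the first three days to get D₁ and the last three to get D₂. Your percentage change is 100 × (D₂ − D₁)/D₁. Look at each field before you pool, and remember that equal births and deaths give a flat line.

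For individual dots, track the movies in three dimensions. A step faster than 0.1 µm/s is movement, as long as that beats the jitter of stationary dots. Report the fraction moving in the first five minutes, dividing small from large near 2.5 µm. Divide movers' path lengths and net displacements by the movie's duration. Tally splits and merges separately, each as 100 × events/(puncta × minutes).

If false turnover stays negligible over hours, compare daily replacement. If it doesn't, or you can't film, report how the growth factor affects net density.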